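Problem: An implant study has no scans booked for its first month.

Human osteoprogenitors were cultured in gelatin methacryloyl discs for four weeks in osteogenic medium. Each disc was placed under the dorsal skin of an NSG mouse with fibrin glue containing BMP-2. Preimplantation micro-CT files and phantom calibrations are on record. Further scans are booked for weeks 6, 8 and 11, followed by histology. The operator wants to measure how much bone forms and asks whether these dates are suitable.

The usual approach is to allow a couple of months for bone to develop and then measure it. Its flaw appears when a precultured hydrogel goes under the skin with no osteoinductive factor. Mineral made in culture may then be visible for about three weeks and be resorbed after about five, leaving nothing for a late scan to find.

These discs were implanted with BMP-2, so that concern does not apply. BMP-2 induces bone formation at this site, and the bone can be expected to last through week 11. Keep the booked dates and proceed as follows.

1. Retrieve each disc's preimplantation scan as its baseline. This records the mineral that was already present at surgery.

2. Scan at weeks 6, 8 and 11 with consistent settings and a hydroxyapatite phantom. Apply one fixed threshold so that changes in processing are not mistaken for changes in tissue.

3. Outline each implant, excluding the nearby skeleton. Calculate mineral content as mineralized volume times mean mineral density. Cubic millimeters multiplied by milligrams of hydroxyapatite per cubic centimeter, divided by 1,000, gives milligrams.

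4. Subtract the baseline content to obtain net mineral gain. If you also want a relative measure, divide each content by the same implant's baseline.

5. Collect the implants at week 11. Examine sections for bone matrix, trabeculae and marrow, because a dense region on CT does not by itself establish that the tissue is bone.

6. If the conclusion depends on who made the bone, use human-specific markers. BMP-2 also recruits mouse cells, which may contribute mineral.

There is no reason to bring the endpoint forward or add a pilot to look for early resorption. Stopping at week 3 would cut short the bone development that this study is meant to measure.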